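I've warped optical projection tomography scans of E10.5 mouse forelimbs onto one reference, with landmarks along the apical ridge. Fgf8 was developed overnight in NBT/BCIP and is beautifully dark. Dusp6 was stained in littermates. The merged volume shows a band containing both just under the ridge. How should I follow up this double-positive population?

Such bands arise when dark precipitate blocks the ridge's autofluorescence, depriving the warp of its landmarks. You might expect the signal to shift outward and leave a gap, but it spreads inward over mesenchymal domains. Treat your band as probably artefactual.

Repeat Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde, and remap. Evidence for the improvement is only qualitative, so compare both maps at the same stage. Warping still cannot reliably separate touching layers, so section a double-labelled limb before claiming that any cells express both genes.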